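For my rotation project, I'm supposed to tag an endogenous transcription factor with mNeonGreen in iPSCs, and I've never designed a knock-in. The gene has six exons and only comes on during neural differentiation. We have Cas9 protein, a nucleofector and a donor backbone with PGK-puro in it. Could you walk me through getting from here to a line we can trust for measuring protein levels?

I'd tag the C terminus, unless isoforms or functional domains argue otherwise, and then remove PGK-puro, which can distort expression.

- Test three guides cutting near the stop codon.
- Build a donor with 800 bp arms, an in-frame linker and mNeonGreen replacing the stop, then a stop and loxP-flanked PGK-puro. Disrupt the guide site.
- Nucleofect Cas9 RNP and donor with ROCK inhibitor. After 72 hours, select with titrated puromycin (around 0.5 µg/mL), since undifferentiated cells won't glow.
- Excise with transient Cre, isolate clones, and sequence both junctions and the untagged allele.
- Check copy number, backbone integration, karyotype and pluripotency.
- Differentiate two or three clones alongside parental cells, comparing timing, localization, abundance and half-life. In heterozygotes, one western compares tagged and untagged protein.

Allow three to four months, freezing at each stage.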